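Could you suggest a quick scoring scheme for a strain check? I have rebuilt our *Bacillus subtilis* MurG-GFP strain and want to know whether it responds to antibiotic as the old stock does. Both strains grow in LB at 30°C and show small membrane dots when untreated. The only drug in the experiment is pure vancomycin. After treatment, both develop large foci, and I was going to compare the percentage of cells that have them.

Counting cells with large foci will do the job. That count misleads when it is used to identify a mechanism, because depolarization also gathers MurG into large foci by clustering fluid membrane domains. One then has to look at the small foci and cytosolic signal. Here the sole treatment is vancomycin, a known lipid II binder, so there is no competing mechanism to sort out.

1. Grow both stocks side by side with equal inducer to an OD600 near 0.3.
2. Give both the same dose, chosen to reduce the old stock's growth by 50–70% without lysis. Keep an untreated portion of each.
3. Image after 10 and 30 minutes with fixed settings, omitting cells that have lost phase density.
4. Set one size and brightness cutoff, hide the strain names, and calculate 100 × cells with a large focus ÷ cells scored.
5. Repeat with independent cultures on separate days.

If both strains show a similar rise over their untreated controls, within your day-to-day variation, the rebuilt one passes.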